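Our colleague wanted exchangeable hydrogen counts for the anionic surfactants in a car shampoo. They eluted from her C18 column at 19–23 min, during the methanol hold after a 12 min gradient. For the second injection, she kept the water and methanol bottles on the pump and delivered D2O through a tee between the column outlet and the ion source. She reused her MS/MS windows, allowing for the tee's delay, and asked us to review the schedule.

The tee sits after the column, so the separation still takes place in ordinary water and methanol. Her schedule is appropriate. Long-tailed surfactants in the methanol hold can elute many minutes earlier when D2O/MeOD is the mobile phase, and that arrangement calls for windows opening before the gradient ends. Here, deuterium meets the compounds only once their retention has been decided. She should keep the usual windows with the small plumbing delay, target the exchanged precursor masses, and pair each peak with its counterpart at the expected time.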